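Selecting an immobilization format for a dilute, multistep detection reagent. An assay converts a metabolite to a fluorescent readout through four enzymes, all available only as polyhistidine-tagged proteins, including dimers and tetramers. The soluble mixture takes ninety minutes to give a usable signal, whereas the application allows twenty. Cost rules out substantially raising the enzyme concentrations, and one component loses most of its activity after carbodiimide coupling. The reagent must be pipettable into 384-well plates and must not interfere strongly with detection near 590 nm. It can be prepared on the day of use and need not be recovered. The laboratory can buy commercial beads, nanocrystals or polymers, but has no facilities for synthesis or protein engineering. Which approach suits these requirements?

I would co-assemble the four enzymes on ZnS-shelled quantum dots. Polyhistidine tags bind the surface without coupling chemistry, and the dimers and tetramers bridge dots into pipettable clusters. These can channel intermediates, which helps most in dilute mixtures, although you will need to test whether you get the full 4.5-fold gain.

Buy water-dispersible dots emitting at about 450 to 525 nm, which absorb little around 590 nm. Choose short ligands such as dihydrolipoic acid, because thick polymer coatings block access to the zinc.

Remove imidazole and EDTA, and assemble at about ten times assay concentration. Add the enzymes in pathway order, ten minutes apart, with a quarter of the dots before each. Binding is fast and tight, so this probably places consecutive enzymes together and gives each fresh surface. Try 0.1, 0.25, 0.5 and 1 dot per enzyme molecule, incubate for two hours at 4 °C, and dilute just before dispensing.

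Compare signal over background at twenty minutes against the soluble mixture, including a no-metabolite blank and your fluorescent product with and without dots to reveal quenching. Ordered addition may not help every cascade, so also try adding the dots to premixed enzymes and keep the faster preparation. Check the sensitive enzyme separately on dots too. If you fall short, shift the enzyme budget toward the slowest step.

Should only polymer-coated carboxyl dots be available, a little nickel(II) can mediate tag binding. Small Ni-NTA nanobeads are the fallback if the dots interfere optically, though a rate gain is less certain.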